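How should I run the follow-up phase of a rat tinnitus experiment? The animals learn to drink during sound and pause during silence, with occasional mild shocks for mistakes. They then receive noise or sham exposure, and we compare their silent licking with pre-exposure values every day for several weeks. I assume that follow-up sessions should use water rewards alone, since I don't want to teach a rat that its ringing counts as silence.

Carry your final training schedule straight through follow-up, shams included. With water alone, rats lose their reason to pause, and even shams climb past the pre-exposure cutoff.

Use the weakest one-second shock that interrupts spout contact. Spare the first two seconds of silence, punish at most half of silent licks, and stop at ten shocks a session. This is sparse enough for tinnitus-like licking to persist for weeks.

Relearning has not been ruled out, so interpret apparent recovery cautiously. Trust your positives only while the shams remain under the cutoff.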